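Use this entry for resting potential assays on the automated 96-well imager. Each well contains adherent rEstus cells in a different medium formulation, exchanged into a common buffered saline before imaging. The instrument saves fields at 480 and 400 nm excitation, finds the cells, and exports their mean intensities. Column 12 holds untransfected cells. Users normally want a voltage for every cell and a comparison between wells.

1. Replace the software's filled masks with thin membrane masks made at 480 nm. Interiors that look dark there may hold voltage-insensitive sensor that glows at 400 nm, making cells seem depolarized by varying amounts. Subtracting column 12 leaves that signal intact.
2. To automate this, apply four 3×3 ridge filters weighted −1, 2, −1 (horizontal, vertical and both diagonals), keep each pixel's maximum, and threshold by Otsu's method. Compare against hand tracing, since this has been shown only for ratio images.
3. Review masks at 400 nm and trim poorly localized edges and contacts with spots, which contaminate the denominator.
4. Divide background-subtracted F480 by background-subtracted F400 on identical pixels to get R. Exclude the first second of light to let photoswitching settle.
5. Report millivolts only from a sigmoid calibration of clamped cells with matching masks, optics and pH, avoiding its plateaus. Otherwise report R, because calibrations depend on the instrument.
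6. Test several mask widths, narrowing them if interior pixels lower R. The supporting evidence is qualitative and limited to HEK293T cells.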